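What happens when a model is denied the shape it needs? In tumour imaging, leaked lamp light can tilt the background spectrum upwards. A fit permitting only downward tilts misallocates that light, increasing uncertainty and probably understating faint marker signals.

In pooled genetic screens, changes in strain abundance may not be proportional to generations of growth, for reasons still unsettled. Dividing by generations anyway can invent differences between longer and shorter experiments. Both analyses turn an untested restriction into a distorted result.

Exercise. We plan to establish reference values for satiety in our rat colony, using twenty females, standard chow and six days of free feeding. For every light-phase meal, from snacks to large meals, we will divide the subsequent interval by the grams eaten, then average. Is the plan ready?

Solution. This calculation also imposes a shape, a line through the origin, and whatever doesn't fit must enter its slope. Baseline waiting is the forbidden background, while meal size, like generations, is an unreliable divisor, since it omits earlier food. Snacks will score too highly, and the reference will partly reflect meal pattern.

Revise the plan to regress intervals on gut fullness. Track contents through all meals, day and night, using dx/dt = −k√x between them, with k = 2√x₀/T if x₀ grams clear in time T. Fit interval = a + b × meal-end fullness, allowing for rat identity. Report a as baseline waiting and b as delay per gram.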